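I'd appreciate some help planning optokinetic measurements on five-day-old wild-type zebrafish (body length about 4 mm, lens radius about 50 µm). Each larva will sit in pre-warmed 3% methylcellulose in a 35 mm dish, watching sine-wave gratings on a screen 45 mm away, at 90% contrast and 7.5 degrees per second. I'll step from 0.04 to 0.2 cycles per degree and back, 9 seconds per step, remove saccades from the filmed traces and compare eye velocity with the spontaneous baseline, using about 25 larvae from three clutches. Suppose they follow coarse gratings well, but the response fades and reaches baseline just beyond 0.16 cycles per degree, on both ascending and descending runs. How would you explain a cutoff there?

The telling detail is the 50 µm lens radius, which implies a focal length of roughly 120 µm. A screen 45 mm away might seem close enough to blur fine stripes, but it lies nearly 400 focal lengths from this eye. The image shifts from its position for a distant object by about f²/d, or roughly 0.3 µm. That is much less than a photoreceptor's length, so viewing distance cannot explain the cutoff.

The tiny retinal image can. At 0.16 cycles per degree, one cycle spans about 6 degrees, or roughly 13 µm of retina. Each light or dark bar then covers only around two cones, and pooling by downstream neurons further weakens the signal. The temporal frequency is just 1.2 Hz, which larvae can readily follow, and agreement between ascending and descending runs argues against fatigue or habituation.

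I would read about 0.16 cycles per degree as the larvae's optokinetic acuity limit under these conditions, set mainly by coarse sampling and neural pooling in a very small eye.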